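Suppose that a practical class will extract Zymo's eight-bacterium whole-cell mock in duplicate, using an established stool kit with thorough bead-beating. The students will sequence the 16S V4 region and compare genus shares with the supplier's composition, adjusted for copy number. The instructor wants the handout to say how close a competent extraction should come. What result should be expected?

Solution. Poor lysis of Gram-positive cells is the familiar concern, but thorough bead-beating is the standard provision for it.

The exercise treats one product's label as the right answer. This becomes unfair when a product departs from its label even under good methods, because the departure is mistaken for bad work. ATCC's 20-strain whole-cell mix can do so, giving over 30% Bacillus against a nominal 6% for unknown reasons, and a mock that every method distorts in that way cannot rank them.

That behaviour, however, is specific to a product, and does not follow merely from containing Bacillus. The class is using Zymo's mix, which sound stool methods can recover reasonably well.

The comparison can therefore proceed as planned. The handout should give about threefold as a rough guide, so that a genus expected at 12% would fall between about 4% and 36%. Students with much larger errors should review their extraction and analysis in the ordinary way.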